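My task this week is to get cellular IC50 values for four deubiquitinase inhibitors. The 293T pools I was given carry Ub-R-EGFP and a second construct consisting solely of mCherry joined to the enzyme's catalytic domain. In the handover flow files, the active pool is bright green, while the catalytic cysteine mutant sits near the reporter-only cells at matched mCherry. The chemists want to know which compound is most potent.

Could the reporter stay green with the enzyme fully inhibited? That happens when a high-affinity nanobody holds a deubiquitinase on the reporter and stabilizes it without catalysis. In that case I would weaken the nanobody with an interface mutation such as R35Q in vhhGFP4.

This construct contains only mCherry and the catalytic domain, so there is no tether to weaken. The free enzyme already rescues well, and the dim cysteine mutant confirms that rescue needs catalysis. I will use the pools as they are.

I will treat with a dilution series of each compound for 16–24 hours, keeping the solvent concentration constant, and measure EGFP in the same mCherry gate throughout. Then I will divide by the vehicle signal, fit a four-parameter logistic curve against log concentration, and compare IC50 values across independent repeats. A pool expressing a different deubiquitinase will serve as the routine check for nonspecific effects. I will label the ranking as cellular, since the order against purified enzyme may differ.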